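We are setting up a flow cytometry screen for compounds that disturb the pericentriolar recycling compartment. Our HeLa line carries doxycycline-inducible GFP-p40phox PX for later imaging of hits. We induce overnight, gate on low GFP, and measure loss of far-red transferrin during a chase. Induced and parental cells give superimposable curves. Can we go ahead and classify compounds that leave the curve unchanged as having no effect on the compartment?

No, that classification needs microscopy. A cytometer reports how much transferrin remains, and cells can release it normally with their pericentriolar compartment dispersed. Your reporter could even cause that state before screening begins, because masking PI3P can imitate Vps34 inhibition. A low-GFP gate does not rule it out.

Run an imaging plate with parental cells, induced cells, GFP alone and the non-binding R57Q reporter. Add parental wells given 3 µM VPS34-IN1 for an hour as a dispersal control, confirming that EEA1 leaves endosomes. After 45 minutes of transferrin uptake, fix, label Rab11a and γ-tubulin, and acquire confocal z-series.

Calculate each cell's peripheral Rab11a fraction after background subtraction. Also calculate the Manders coefficient as transferrin intensity in Rab11a-positive voxels divided by total transferrin intensity. Graph both against GFP signal. Keep the reporter only if the expression range you gate on resembles the untreated controls. Otherwise, screen parental cells. Either way, make Rab11a position a screening readout.

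Inhibitors do disperse the compartment in HeLa cells, but the probe evidence comes from fibroblasts after about two days, so your overnight induction needs this direct test.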